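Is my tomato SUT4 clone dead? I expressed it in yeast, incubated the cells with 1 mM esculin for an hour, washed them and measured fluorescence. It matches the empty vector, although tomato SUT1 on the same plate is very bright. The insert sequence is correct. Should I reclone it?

You used 1 mM for a probable low-affinity transporter. That can leave a working SUT4 at background, however bright high-affinity SUT1 looks. Before recloning, repeat with 8 mM esculin at pH 5, treating the empty vector identically. Confirm any uptake by adding 20 mM sucrose, which should partly suppress it while glucose or sorbitol does little. This recipe has thin support from potato and mixed results across labs, so compare 1, 2, 4 and 8 mM yourself. If everything stays flat, test radiolabelled sucrose before giving up.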